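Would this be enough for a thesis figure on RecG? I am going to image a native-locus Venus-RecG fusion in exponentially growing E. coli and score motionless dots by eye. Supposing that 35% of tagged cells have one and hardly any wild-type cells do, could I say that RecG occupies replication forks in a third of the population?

You would be crediting RecG with dots that Venus makes without it. Expressed alone from the recG promoter, Venus gives motionless-looking, fork-like dots in about 30% of growing E. coli, while untagged cells stay below 1%.

Labs get differing results, so check yours. Delete the RecG coding sequence from the fusion, preserve its expression signals, and image that strain identically. Include washed stationary-phase fusion cells in salts as a non-replicating comparison. Claim fork binding only if your growing fusion exceeds both by more than replicate variation. Otherwise, leave that claim out of the figure.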